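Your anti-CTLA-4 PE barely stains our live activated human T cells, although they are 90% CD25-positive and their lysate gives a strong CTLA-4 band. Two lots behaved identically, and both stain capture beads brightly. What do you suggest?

We suggest staining after fixation and permeabilisation. Most CTLA-4 sits in intracellular vesicles, and what reaches the surface is internalised within minutes, so even well-activated live cells stain weakly. That fits your strong lysate band, which reflects total protein. The beads show that the PE is fluorescent, and two matching lots make a faulty vial unlikely.

Apply a fixable viability dye and your surface markers first, then fix in 2 to 4% formaldehyde for 15 to 20 minutes. Stain for CTLA-4 in saponin-based permeabilisation buffer for 30 to 45 minutes, titrating around the recommended amount, and wash twice in that buffer. A FoxP3 buffer set also works and lets you use regulatory T cells, which express CTLA-4 constitutively, as an internal positive control. Include unstimulated cells and a fluorescence-minus-one control.

If you need the cells alive, add the antibody in culture medium at 37 °C for one to two hours, then wash and stain the other markers cold. Signal accumulates as CTLA-4 passes through the surface, so this measures the cycling pool. Use an azide-free preparation if you will culture them afterwards. For strictly surface expression, stain on ice and expect a small shift.

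Timing may also contribute, because CTLA-4 usually peaks around two to three days after stimulation, while CD25 can stay high for longer. The quickest test is to split one culture at that point between cold surface, 37 °C and intracellular staining. You should see weak, stronger and strongest signals, respectively.

If even permeabilised regulatory T cells are negative, compare with a clone well established for intracellular staining, such as BNI3, in case fixation is affecting the epitope, and send us the plots and lot numbers so we can investigate.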